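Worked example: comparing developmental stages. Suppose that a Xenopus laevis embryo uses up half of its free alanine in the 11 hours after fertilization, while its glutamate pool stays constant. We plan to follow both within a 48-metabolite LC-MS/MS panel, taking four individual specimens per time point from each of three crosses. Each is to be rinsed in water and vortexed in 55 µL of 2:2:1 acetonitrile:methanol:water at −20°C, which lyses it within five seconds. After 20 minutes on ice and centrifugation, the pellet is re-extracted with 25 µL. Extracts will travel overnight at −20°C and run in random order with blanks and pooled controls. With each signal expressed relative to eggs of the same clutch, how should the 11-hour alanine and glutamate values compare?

Cold solvent extraction of this kind was developed largely for microbes and cultured cells. It relies on rapid solvent access, enough solvent to stop enzymes, and little leakage during washing. A Xenopus embryo is much larger and rich in yolk, so the first question is whether quenching still works. Its volume is roughly 1 µL, which barely dilutes or warms 55 µL of solvent, provided little rinse water or jelly is carried over. Lysis within five seconds removes the diffusion barrier, and seconds of residual metabolism are negligible for large amino acid pools. The embryo also normally lives in fresh water, so a brief rinse should not drain it.

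The second question is whether recovery or instrument response changes with stage. Erasing the alanine decline would require a twofold bias between eggs and embryos. Over 11 hours, however, the embryo divides without feeding or appreciably growing, and its bulk yolk, lipid and salt content remain similar. Both amino acids are very soluble, and the second extraction recovers most of what remains in the pellet. Losses and ion suppression should therefore largely cancel in the ratio. Both compounds are stable in cold extract overnight, while random run order and pooled controls address drift.

The last question is whether one specimen supplies enough material. Concentrations of roughly a millimolar correspond to about a nanomole per embryo, or around 10 µM in the combined extract, which is comfortably measurable by LC-MS/MS. Expressing signals relative to the same clutch removes much of the variation in egg size and maternal provisioning.

At 11 hours, alanine should therefore read about 0.5 of the egg value and glutamate about 1.0. The contrast reflects a real difference in how the pools change, although a constant glutamate pool may still be turning over rapidly.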